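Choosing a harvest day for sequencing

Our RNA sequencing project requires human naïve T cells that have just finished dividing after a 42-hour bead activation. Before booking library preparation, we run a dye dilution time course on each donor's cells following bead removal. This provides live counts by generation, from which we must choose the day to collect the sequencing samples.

1. Wash the bead-free cells twice and record a baseline count. This clears the activation medium and provides a reference for survival.
2. Plate with 5 µg/mL anti-IL-2 (MQ1-17H12) plus 1 µg/mL basiliximab, because the cells' own IL-2 varies between cultures.
3. Add 31.6 U/mL IL-2 to those same wells. This step matters most. Antibodies alone let the cells die, leaving late averages too uncertain to schedule a harvest. Under CD25 blockade, this dose rescues survival without postponing the end of division, even though it is beyond what the antibodies neutralize.
4. Prepare controls with blockers only and medium only. The former test whether the supplement drives division, and the latter expose endogenous IL-2 effects.
5. Count daily for four days. Calculate C_i = N_i/2^i from the live cells in generation i to correct for doubling, then plot Σ(i × C_i)/ΣC_i.
6. Confirm that supplementation raises late ΣC_i without raising the mean above countable blocker-only controls, and decrease the dose if the mean rises. These amounts have not been widely validated.
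7. Harvest from the supplemented condition when its mean first levels off, since that marks the burst's end.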